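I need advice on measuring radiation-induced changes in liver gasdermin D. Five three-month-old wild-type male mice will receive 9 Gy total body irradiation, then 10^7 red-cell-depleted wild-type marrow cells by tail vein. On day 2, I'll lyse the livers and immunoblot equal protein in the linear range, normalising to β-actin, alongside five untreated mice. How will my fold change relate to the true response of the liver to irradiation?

The blot detects gasdermin D from every cell in the lysate, and only the irradiated mice receive marrow, whose myeloid cells express the protein. Donor cells lodging in the liver could therefore add signal even if the liver itself did not respond.

The amounts make this unlikely to matter. Ten million marrow cells contain roughly 0.2–0.5 mg of protein, against roughly 200 mg in a liver. If a fifth settled there, they would supply about 0.05% of the lysate or less. Even with ten times the liver's gasdermin D per milligram, they would add only about 0.5% to the band. Liver already expresses the protein appreciably, and two days allows too little donor expansion to close that gap. The same arithmetic makes their contribution to β-actin negligible.

Radiation could also alter β-actin through changes in the liver's own cells, but a large shift at this dose and time is unlikely, and equal protein loading would make it visible.

The fold change should therefore reflect the true day 2 change in whole-liver gasdermin D, within ordinary immunoblot precision, without material distortion from the graft. Full-length protein and any cleaved fragment of about 30 kDa should be quantified separately, since they report abundance and activation respectively.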